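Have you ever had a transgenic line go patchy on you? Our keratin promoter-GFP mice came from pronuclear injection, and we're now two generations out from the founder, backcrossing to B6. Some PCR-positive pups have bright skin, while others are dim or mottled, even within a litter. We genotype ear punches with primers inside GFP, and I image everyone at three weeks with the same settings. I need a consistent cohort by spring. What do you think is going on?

I haven't kept mice myself, but this sounds like transgene variegation, which is common after pronuclear injection. Tandem arrays, especially near heterochromatin, get silenced in some cell clones, giving mottled skin. Next likeliest is that the founder carried two or more insertions that are now segregating. Backcrossing may also contribute, since B6 modifiers increase silencing of some transgenes. Your PCR can't distinguish these.

Run GFP copy number by ddPCR or qPCR against Tfrc on your existing ear DNA, using about five pups per phenotype plus their transgenic parents. Distinct copy classes that track with brightness suggest separate insertions, which you can breed into sublines. Equal copy numbers point to silencing. Check the pedigree as well, since expression can depend on which parent transmitted the transgene.

Meanwhile, pair two or three uniformly bright males with B6 females and keep the sire with the most consistent litters. Keep the cohort hemizygous, breed two to three times the number you need, and select against a preset fluorescence threshold before assigning groups. Screening at one to three days old, before fur grows, gets you an earlier answer.

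If expression worsens with each backcross, try crossing to the original strain. If every sire produces mottled pups, switch to another founder or an established reporter line. Ask about availability now, because cryorecovery can take three months or more.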